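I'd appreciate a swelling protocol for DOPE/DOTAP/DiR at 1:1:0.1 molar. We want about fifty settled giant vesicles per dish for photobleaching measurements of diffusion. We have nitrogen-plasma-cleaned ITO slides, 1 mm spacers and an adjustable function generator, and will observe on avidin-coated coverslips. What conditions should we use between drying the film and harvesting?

Cationic vesicles do tend to stick to glass, but your avidin coating already limits that.

The harder issue is that your marker is a sizeable share of the membrane. Once a minor ingredient reaches several percent, the phase behaviour of the major ones becomes an unreliable guide, and a film may be molten without having separable layers.

DiR at nearly 5 mol% favours nonlamellar structures in this mixture from about room temperature up, which probably ties the film together. If you went by chain melting and swelled on the bench, your dishes would be essentially empty, despite the plasma cleaning and even at higher voltage.

Swell it cold, where the dye-containing mixture is lamellar. Fill with 150 mM sucrose and hold at 3 ± 1 °C for three hours, a working temperature found by experience. You'll need more amplitude than for DOPC, so increase it from run to run in the cold, checking that the vesicles stay large enough for your bleach spot. Harvest into osmotically matched glucose, allow 30 minutes at 20 °C for settling, and make your measurements at room temperature.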